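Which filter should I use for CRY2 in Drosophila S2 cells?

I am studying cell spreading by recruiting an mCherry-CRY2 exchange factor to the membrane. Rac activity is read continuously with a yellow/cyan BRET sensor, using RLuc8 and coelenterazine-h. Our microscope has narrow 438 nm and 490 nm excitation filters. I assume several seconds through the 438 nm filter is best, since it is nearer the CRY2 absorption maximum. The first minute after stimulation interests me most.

Use the 490 nm filter and open the shutter for about 100 ms. CRY2 absorbs enough there to be activated.

The trouble with 438 nm is its effect on your sensor. Several seconds of light in that region can reversibly dim the RLuc8/coelenterazine-h reaction, with cyan losing proportionally more than yellow. You would get a raised ratio lasting up to two minutes, which could easily pass for a burst of Rac activity.

Find your cells using mCherry, try roughly 55 µW/cm² at the sample, and adjust to the smallest dose that consistently moves the red signal to the membrane. Next, deliver that exact pulse to S2 cells that have the sensor and substrate but no CRY2. You want an unchanged ratio. Leaving a dish in the dark does not test this, and looking for a cyan dip is insufficient because true BRET increases also reduce cyan.

These starting settings come from HeLa cells, so let the recruitment check and the illuminated control establish whether they suit your fly cells.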